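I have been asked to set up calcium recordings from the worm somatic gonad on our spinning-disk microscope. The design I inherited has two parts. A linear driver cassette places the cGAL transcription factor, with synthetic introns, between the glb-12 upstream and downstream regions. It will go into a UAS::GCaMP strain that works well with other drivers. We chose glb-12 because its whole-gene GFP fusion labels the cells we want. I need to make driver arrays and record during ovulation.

The UAS strain can only report from cells that make cGAL, so the driver deserves my attention first. Our evidence for the pattern comes from the whole gene, whereas this cassette keeps just the flanks. Those flanks need the native glb-12 introns to work in the somatic gonad. The synthetic ones help general expression but won't restore that pattern, and neither will a better camera.

I can keep the cassette. I'll amplify intron 1, introns 2 and 3 together, and intron 4 from genomic DNA, purify the three products, and add each to the driver mix at 2–6 ng/µL, with myo-2p::mCherry at 2.5 ng/µL. Presumably the pieces join into one array, bringing intronic enhancers near the promoter.

That mechanism is unproven, and I don't know how strong this driver will be. I'll therefore make lines with and without fragments and image at least ten animals across several lines of each, beside the whole-gene fusion. Only animals with clear GCaMP in the somatic gonad will be used for recordings.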